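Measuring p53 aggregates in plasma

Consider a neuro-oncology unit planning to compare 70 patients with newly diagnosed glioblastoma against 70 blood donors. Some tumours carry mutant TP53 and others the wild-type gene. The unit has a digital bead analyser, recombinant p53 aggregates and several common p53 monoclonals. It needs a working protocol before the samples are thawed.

The most consequential choice is the antibody pair, which should be judged by its separation of case and control plasma. Ranking pairs on recombinant aggregates can favour the conformation-insensitive antibody DO-1 on both sides, yet this arrangement can leave controls almost as high as patients. Native oligomers and anti-mouse antibodies are both possible explanations.

DO-1 capture with biotinylated PAb240 detection, which requires an epitope exposed by unfolding, yields about sixfold less patient signal but far clearer separation. Combine 20 µL plasma with 80 µL diluent, and use 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase.

For calibration, activate 15 nm carboxylated silica particles with EDC and sulfo-NHS. To 1 mL of 200 nM particles, add 5 µL of each of the two PEG-spaced epitope peptides at 1 mM. Express results as particle equivalents.

An occasional control will still be high. Strongly positive plasma contains aggregate-sized material that binds both antibodies, although the format does not exclude unfolded monomers. The signal is raised with both mutant and wild-type TP53, so the unit should include both patient groups and measure them with DO-1/PAb240.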